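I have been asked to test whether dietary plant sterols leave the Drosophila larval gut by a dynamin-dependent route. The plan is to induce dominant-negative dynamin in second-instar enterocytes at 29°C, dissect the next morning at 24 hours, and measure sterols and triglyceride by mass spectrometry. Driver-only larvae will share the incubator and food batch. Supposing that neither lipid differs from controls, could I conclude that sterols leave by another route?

The obvious objection is that warmth alters lipid metabolism, but the controls get the same warmth. What bothers me more is that we throw a switch and then look only once, a day later. Tissues keep turning over their contents, so an early difference can be gone by then.

Immunologists meet this when staining monkey blood cells for interferon. If they trap secretion late, a species with a brief response has already released its cytokine and appears hardly to respond.

My equivalent of that burst is the lipid backlog, and my late trap is the morning dissection. I could underestimate retention and invent a separate sterol route. Unchanged triglyceride would leave me with no evidence that these guts were retaining anything.

So I could not draw that conclusion. Retention under dynamin blockade is transient: droplets build up over three to six hours and are strongly reduced by 24, possibly because uptake also fails. I don't know whether sterols follow that course. I will run a Nile red pilot at 0, 3, 6, 9, 12 and 24 hours, and take the earliest time with loading like that of lipophorin knockdown. I expect to harvest at about six hours, interpreting sterols only where stained siblings confirm retention.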